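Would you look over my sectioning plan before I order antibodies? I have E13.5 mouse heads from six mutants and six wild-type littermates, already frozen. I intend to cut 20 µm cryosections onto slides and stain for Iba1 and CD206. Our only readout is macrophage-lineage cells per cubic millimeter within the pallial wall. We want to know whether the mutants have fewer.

Your cryosections are suitable. They cause trouble when the target is macrophages sitting on the ventricular surface, which detach during processing and need thick slices re-embedded in agarose. You are counting inside the wall, where the surrounding tissue holds each cell, so that protection is unnecessary.

Cut and stain as planned. Sample matching levels at regular intervals, outline the wall, and count blind to genotype with a consistent rule for cells cut by the section. Divide by the sampled volume and compare the groups using one value per embryo.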